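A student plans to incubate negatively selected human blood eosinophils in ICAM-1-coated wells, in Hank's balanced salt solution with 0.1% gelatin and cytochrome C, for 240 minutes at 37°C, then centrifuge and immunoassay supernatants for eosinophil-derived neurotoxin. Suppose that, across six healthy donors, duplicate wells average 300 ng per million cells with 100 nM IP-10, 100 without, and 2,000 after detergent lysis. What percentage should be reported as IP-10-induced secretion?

The calculation needs to separate release caused by IP-10 from release that occurs anyway on ICAM-1. Taking the detergent lysate as total cellular content, stimulated wells release 300/2,000, or 15%, and unstimulated wells release 100/2,000, or 5%.

The main concern is that four hours in a simple buffer could kill eosinophils, allowing leaked neurotoxin to pass for secretion. The unstimulated wells put a useful limit on this. They experience the same buffer, coating, cytochrome C and centrifugation, yet lose only 5% of their content through leakage and basal secretion combined, and that amount is subtracted. To explain the difference, IP-10 itself would have to cause complete emptying of an additional tenth of the cells, or partial leakage from more. That is unlikely for a chemokine acting over four hours on freshly isolated eosinophils, which generally tolerate this period in balanced salts with protein. An endpoint viability stain would document the point, but nothing here calls for a correction.

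A second possibility is that this cationic protein sticks to the wells or cells and is under-recovered. Gelatin limits adsorption to plastic, and 2,000 ng per million cells is a plausible total content. Losses would have to be large and unequal between supernatant and lysate to change the result materially, and the figures give no reason to suspect that.

The value to report is therefore (300 − 100)/2,000 × 100, or 10% of total cellular eosinophil-derived neurotoxin, as net IP-10-induced secretion. This corresponds to 200 ng per million cells and should be accompanied by the 15% stimulated and 5% spontaneous values. Subtracting spontaneous release from the denominator as well gives 10.5%, which is a different convention leading to the same conclusion.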